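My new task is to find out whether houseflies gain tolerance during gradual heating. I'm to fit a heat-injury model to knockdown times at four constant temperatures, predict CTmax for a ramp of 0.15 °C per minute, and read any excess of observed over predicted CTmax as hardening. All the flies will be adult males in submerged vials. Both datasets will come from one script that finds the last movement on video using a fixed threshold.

The excess I'm looking for could come entirely from scoring. In this setup, automated knockdown runs up to about half an hour earlier than manual scoring at constant heat. That would make the flies look fragile in my model and tend to lower predicted CTmax. On ramps, the same threshold gives a higher CTmax than manual scoring. Using one script feels consistent, but here the errors add together and resemble hardening.

Their causes aren't established, so I can't calculate them away. Nor can I transfer the constant-heat offset, which has the wrong sign for the ramp.

Before fitting, I'll hand-score some videos from each of the four temperatures and from the ramp. I'll take automated minus manual values and test for a method effect in each assay, plus a method-by-temperature interaction in the constant runs. I'll also plot ramp activity and rewatch endpoints that trail well behind its collapse, since ten minutes late would supply 1.5 °C of false hardening.

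If the methods agree in both assays, I'll model the automated data. Otherwise, because my question crosses assays, I'll use manual endpoints for both the fit and the test.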